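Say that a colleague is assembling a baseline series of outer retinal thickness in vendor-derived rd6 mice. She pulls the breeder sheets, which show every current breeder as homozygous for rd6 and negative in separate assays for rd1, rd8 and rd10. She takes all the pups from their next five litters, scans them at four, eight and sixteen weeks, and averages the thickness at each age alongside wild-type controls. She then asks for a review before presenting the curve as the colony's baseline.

Her approach is sound, and the breeder sheets show why.

A baseline like this goes wrong when an rd6 colony also carries Pde6b rd10 and has been screened only for rd1 and rd8. The rd1 mutation is in exon 7, so its assay says nothing about rd10 in exon 13. Young carriers show no detachment, and a pairing of two yields about one homozygous pup in four. Those pups have no outer nuclear layer by six weeks. Averaging them with their littermates makes MFRP loss look more damaging than it is.

Here, however, the panel includes an assay for rd10 itself, and every breeder is negative. All the scanned pups come from those breeders, so they cannot have inherited it. The same sheets cover rd1 and rd8 and confirm the intended Mfrp genotype. Sequencing the pups or adding a six-week scan to look for rd10 homozygotes would only answer a question that is already settled.

She should keep all five litters in the analysis and present the curve as her colony's rd6 baseline.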